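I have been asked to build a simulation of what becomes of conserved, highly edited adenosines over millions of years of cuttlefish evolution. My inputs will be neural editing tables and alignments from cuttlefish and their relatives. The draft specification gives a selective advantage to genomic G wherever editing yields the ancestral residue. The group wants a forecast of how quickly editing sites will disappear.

The forecast hangs on that advantage, and ancestry can't justify it. All an old G tells me is that it was once viable. If editability itself is useful at some sites, as seems likely, the draft would eliminate them too quickly.

I can't borrow a published rate either, because groups differ even on whether recoding sites outpace synonymous edited sites in becoming G. I'll measure that here, varying the species panel and the ancestral editing rule separately, and hiding each tested descendant when I call editing.

Then I'll try calibrating on all strong sites, whatever their history. With no value in editability, the ceiling on A-preferring recoders is the strong synonymous count multiplied by the weak sites' nonsynonymous-to-synonymous ratio. Those get the background nonsynonymous A-to-G rate, and the rest get the synonymous rate. I'll simulate totals with sampling error, taking backgrounds from within and then beyond 200 bases, and compare them with the real count.

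If a deficit persists across settings, I'll add a class that retains editable A. If it comes and goes, I'll present separate forecasts. Either way, I'm removing the ancestry rule.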